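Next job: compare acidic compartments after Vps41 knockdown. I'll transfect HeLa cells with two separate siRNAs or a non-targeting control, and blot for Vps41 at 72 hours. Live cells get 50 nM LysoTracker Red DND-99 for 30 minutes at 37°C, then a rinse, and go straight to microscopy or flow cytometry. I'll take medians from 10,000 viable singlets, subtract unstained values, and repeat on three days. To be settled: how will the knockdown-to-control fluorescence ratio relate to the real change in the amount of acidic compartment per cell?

LysoTracker is a weak base that crosses membranes and accumulates where it is protonated. A lumen at pH 4.5 to 5 can concentrate it a few hundredfold over the cytosol. If acidic organelles occupy roughly 1 to 3% of the cell, they hold several times more dye than everything else combined. Nonspecific retention, which subtracting unstained values does not remove, would have to rival that pool to conceal a substantial change. At 50 nM and after a rinse, it should only pull the ratio slightly towards one, and the microscopy will show whether staining is punctate.

Neither the dye supply nor the trapping capacity is likely to run out. One millilitre contains 50 pmol of dye. Roughly 300,000 cells, each with 0.04 pL of acidic lumen at about 20 µM dye, take up around 0.2 pmol, so even tenfold greater uptake barely depletes the medium. That luminal concentration is also far below the tens of millimolar of buffering capacity, making dye-induced alkalinisation minor. Loading takes minutes, so 30 minutes is adequate, and prompt, matched handling limits differences in leakage after the rinse.

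Uptake also depends on acidity, and with ideal trapping a shift of 0.3 pH units could change it about twofold. Vps41, however, acts in tethering and fusion and is not part of the proton pump. Its depletion is expected mainly to alter the number and size of compartments that still acidify, although an accompanying pH shift cannot be excluded by this dye.

The fluorescence ratio should therefore follow the real change in direction and approximately in size, with slight compression from background and no important saturation. It is best reported as relative acidic compartment content per cell, a measure of volume weighted by acidity. A stricter claim about volume alone would need punctum number and size from the images, or a ratiometric pH measurement.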